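A yeast clone carrying the SAT1-flipper resistance cassette can grow on selective agar yet languish in selective broth. The cassette encodes an enzyme that cuts it out, under a promoter meant to be silent. That promoter leaks, probably generating drug-sensitive cells continually. A trickle of expression can matter greatly when little product is needed.

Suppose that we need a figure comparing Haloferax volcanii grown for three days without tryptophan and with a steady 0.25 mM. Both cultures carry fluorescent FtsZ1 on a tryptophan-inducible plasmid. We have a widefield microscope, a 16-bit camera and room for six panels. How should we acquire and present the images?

This comparison also rests on a silent promoter, whose slight output may have a conspicuous result. Where yeast probably turns leakage into cassette loss, FtsZ1 probably concentrates it into spots. Automatically scaled panels would make uninduced cells seem nearly as loaded as induced ones.

Foci can indeed be equally frequent, but the uninduced ones are small, numerous and about one tenth as intense. Acquire everything at one unsaturated setting, and show both cultures on a shared scale. Add a labelled, rescaled uninduced panel, starting its maximum near a tenth of the induced maximum above background, and a plasmid-free panel. Use the last two for 12 hours of regrowth, when uninduced spots should have cleared, and label persistent single induced foci as probable aggregates.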